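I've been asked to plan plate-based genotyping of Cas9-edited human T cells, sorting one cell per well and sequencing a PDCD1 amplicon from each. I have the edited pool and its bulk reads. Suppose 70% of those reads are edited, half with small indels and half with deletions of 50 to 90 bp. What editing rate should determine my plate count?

Using 70% might leave me short. At one PDCD1 site rich in long deletions in primary human T cells, Tapestri finds considerably less editing than bulk, with deletions past about 40 bp scarcer. That isn't established for plates, so I'll compare replicate pilot plates with bulk from the same pool, plotting indel lengths as shares of all alleles. If only long deletions lag, beyond replicate scatter, the pilot rate sets my plate count. If the plots agree, bulk does. Today I'll estimate supplies from the small indels alone, an uncalibrated 35%, and book the pilot sort.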